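A call of three copies may really be four. That comes from my reading on gene copy-number assays that use one primer pair: a variant at the binding site can stop one copy amplifying, especially in a pseudogene. Replicates agree beautifully because each misses the same copy.

The general point seems to be that repetition measures precision, and can't reveal a sequence that the procedure always leaves behind.

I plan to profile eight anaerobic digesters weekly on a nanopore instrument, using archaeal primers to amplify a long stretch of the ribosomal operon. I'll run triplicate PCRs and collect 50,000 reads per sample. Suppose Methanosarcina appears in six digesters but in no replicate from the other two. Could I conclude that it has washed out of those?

That conclusion would rest on one route from mixed DNA to counts. My triplicates are like the agreeing copy-number calls, and the strains in those two digesters could be the copy that never registers. I'd report a washout that hadn't happened and overstate the other methanogens.

Bacterial 16S-ITS-23S profiling on PacBio can give no reads for a genus at roughly 10%, despite detecting it in other samples. Depth and positives elsewhere therefore give no abundance ceiling. Labs disagree on how much of a problem this is, and for nanopore and archaea it is only my suspicion. Since the cause is unknown, I shouldn't look only at primers.

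I'll classify the unfiltered reads and inspect the unassigned ones. Then I'll test the same DNA by Methanosarcina and total archaeal qPCR at different primer sites, with positives and blanks. Until that's done, my entry will say "not detected; abundance unknown".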